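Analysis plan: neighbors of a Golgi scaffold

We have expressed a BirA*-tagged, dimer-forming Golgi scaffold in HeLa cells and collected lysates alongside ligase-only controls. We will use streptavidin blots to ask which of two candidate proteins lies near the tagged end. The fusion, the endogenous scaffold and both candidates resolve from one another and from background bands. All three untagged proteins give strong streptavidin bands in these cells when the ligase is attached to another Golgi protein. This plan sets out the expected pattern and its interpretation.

Ranking bands by proximity fails when a protein accepts biotin poorly, because it can stay faint even with the ligase attached. Here the scaffold and both candidates are already labeled well by the same enzyme in the same cells. We will therefore use the ordinary expectation: the fusion should be strongest, followed by endogenous scaffold that dimerizes with it, and then other neighbors.

1. We will confirm full-length expression by immunoblotting and Golgi localization by immunofluorescence, so that labeling reflects the correct compartment.
2. We will load equal amounts of fusion and ligase-only lysates from cultures given the same biotin treatment. Only signal above the control will count, since cells contain naturally biotinylated carboxylases and free ligase labels some proteins nonspecifically.
3. We will cut a broad blot into strips, probe them separately with streptavidin and antibodies against the scaffold and each candidate, and realign them. This will show whether each protein is present and whether a labeled band matches it.
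4. We will check for the expected strong fusion band. If nothing is labeled above background, we will examine expression, ligase activity and biotin supply before interpreting the candidates.
5. We will score a candidate with reproducible, specific labeling as a likely neighbor, within roughly 10 nm of the ligase at some point during labeling.
6. We will report a candidate that is present but unlabeled as showing no evidence of proximity to the tagged end. No additional fusions are needed to establish whether it can accept biotin. The conclusion will apply only to this tag position and these conditions.

We will describe intensities qualitatively. Because the amount of each protein near the ligase also affects its signal, we will not convert band strength into distance or affinity, or claim direct binding.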